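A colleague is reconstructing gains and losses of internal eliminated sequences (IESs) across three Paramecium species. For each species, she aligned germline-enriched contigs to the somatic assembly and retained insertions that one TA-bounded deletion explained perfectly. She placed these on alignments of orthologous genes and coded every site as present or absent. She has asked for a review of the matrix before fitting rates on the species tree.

An alignment gap need not correspond to one element. If a new IES arises a few bases from an old one, the two align as a single insertion that generally fails her test. She would code the site as absent, turning a gain into an apparent loss.

Before fitting, she should revisit each species' discarded insertions and locally assemble any uncalled sites where germline read alignments pile up and stop. Wherever the somatic junction has two close TAs, with even one base between them, she should seek the identical motif within the germline segment. A split there qualifies if it gives two TA-bounded pieces, both meeting that species' minimum IES size, whose joint removal recreates the somatic sequence exactly. Reads must support the spacer and outer junctions. Ambiguous cases should be coded as unknown.

The overall shortfall is probably a few percent, but false absences matter when true losses are rare. Neither pair frequency nor splitting accuracy is established, so she should amplify and sequence several revised sites from fresh DNA.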